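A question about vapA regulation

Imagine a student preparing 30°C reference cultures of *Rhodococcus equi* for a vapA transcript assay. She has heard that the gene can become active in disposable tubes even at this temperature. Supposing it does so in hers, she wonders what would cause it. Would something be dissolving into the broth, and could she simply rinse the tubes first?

Certain plastic tubes do activate vapA in the cool conditions that keep it silent in glass. With strongly inducing polypropylene, transcript levels are some 70 times higher. The response requires VirR and VirS, the same regulators that the bacterium needs to express the gene at 37°C.

The initial signal remains unresolved. It is not a stable substance that readily leaches out, and rinsing with water, broth or organic solvent is an unreliable remedy. The cells may sense a physical feature of the wall, or they may respond to a residue that is short-lived or hard to extract. Neither explanation has been proved.

The student can obtain a sound reference without settling the mechanism, because growth in glass at 30°C leaves VapA protein undetectable and its mRNA low. Any plastic lot she wants to use later should first match glass in her transcript assay, with at least three tubes of each from one starter and a 37°C glass positive control. For now, she should skip the rinsing and grow both starter and reference in glass.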